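Does a readable gene guarantee a working enzyme? Bacterial genes with variable repeats are often called active whenever the repeat preserves the reading frame. Yet one extra amino acid can abolish detectable function, for unknown reasons. Passing one requirement leaves others untested, so counting passes overcounts successes.

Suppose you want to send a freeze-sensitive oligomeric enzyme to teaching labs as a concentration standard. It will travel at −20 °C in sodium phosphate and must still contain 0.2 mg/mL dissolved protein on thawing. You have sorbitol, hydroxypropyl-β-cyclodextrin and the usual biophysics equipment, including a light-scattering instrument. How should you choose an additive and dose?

The tempting test, watching for rising scattering after thawing, is similarly incomplete.

| Part | Gene | Standard |
|---|---|---|
| Easy pass | Intact frame | Flat trace |
| Real goal | Activity | Dissolved protein |
| Unseen failure | Disabled enzyme | Aggregates that have stopped growing |

Students could receive far less dissolved enzyme than the label promises.

A flat trace doesn't establish even partial rescue. With such an enzyme, 1 mM cyclodextrin can flatten it although preventing precipitation takes 75 mM, while sorbitol looks weaker but protects at 50 mM. Other proteins benefit from low doses, so measure your own. Freeze series from below 1 mM to 100 mM or more, ultracentrifuge, and select a dose whose supernatant absorbance matches never-frozen enzyme.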